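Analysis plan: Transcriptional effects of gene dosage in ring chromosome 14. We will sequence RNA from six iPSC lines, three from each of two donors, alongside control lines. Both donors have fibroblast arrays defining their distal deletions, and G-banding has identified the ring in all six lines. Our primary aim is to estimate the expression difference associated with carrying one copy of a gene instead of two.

Bulk RNA comes from a whole culture whose rings have had many divisions in which to break, duplicate segments or disappear. Donor arrays predate those divisions, and banding barely resolves ring content. Dosage will therefore come from a SNP array on each line, using the same early-passage harvest as its RNA.

Segment log2 ratios, L, will be converted by C = 2 × 2^L, calibrated on regions of known copy number, and compared with the donor profile. The primary contrast will include only segments within noise of one or two copies. Intermediate values will enter a secondary continuous model, and gains will be reported separately. Expression levels will never determine labels, as that would be circular.

Lines with two copies and loss of heterozygosity throughout chromosome 14 will be classified as isodisomic. We will screen for other aneuploidies, including trisomies 12 and 17. Matched arrays will override conflicting metaphase counts.

Evidence is too sparse to predict how many lines will change, so group membership will be fixed after the arrays are read.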